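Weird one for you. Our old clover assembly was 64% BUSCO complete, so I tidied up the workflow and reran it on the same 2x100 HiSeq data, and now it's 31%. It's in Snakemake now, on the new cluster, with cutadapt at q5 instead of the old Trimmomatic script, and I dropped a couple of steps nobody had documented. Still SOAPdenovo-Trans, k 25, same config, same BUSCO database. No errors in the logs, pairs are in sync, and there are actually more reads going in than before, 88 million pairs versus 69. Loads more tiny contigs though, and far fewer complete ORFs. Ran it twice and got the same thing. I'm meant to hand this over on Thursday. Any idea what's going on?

My best bet is the gentler trimming. At q5 you keep error-rich tails, which probably shatter the SOAPdenovo-Trans graph, giving exactly this pattern of more reads and tinier contigs. Light trimming suits Trinity, but with this assembler at k 25 it can halve completeness. In order, I'd suspect:

1. Low-quality bases are getting through. Restore the old Trimmomatic settings, or try ILLUMINACLIP with SLIDINGWINDOW:4:15 and MINLEN:30. Don't loosen these just because you drop back to about 69 million pairs.
2. A dropped step mattered. Error correction or normalisation would have removed bad k-mers, while GapCloser would have filled gaps that break ORFs. Check old scripts and intermediate files, and restore what you find. Rcorrector on the raw reads is worth adding anyway, though it won't replace trimming.
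3. Adapters remain. Cutadapt only removes those you specify, so check both -a and -A, then FastQC's adapter plot.

First confirm that you're scoring the same output as before, since .contig is much more fragmented than .scafSeq, and rescore the old assembly with your current BUSCO installation.

Then run two assemblies in parallel today, one with only the old trimming restored and one with the dropped steps and error correction too. If the first returns to about 64%, it was trimming, and if only the second does, you need those steps. If neither does, compare assembler versions and command-line flags.

As insurance for Thursday, start Trinity or rnaSPAdes on the properly trimmed reads, as either may well beat 64%. Keep the old assembly to hand over if time runs out.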